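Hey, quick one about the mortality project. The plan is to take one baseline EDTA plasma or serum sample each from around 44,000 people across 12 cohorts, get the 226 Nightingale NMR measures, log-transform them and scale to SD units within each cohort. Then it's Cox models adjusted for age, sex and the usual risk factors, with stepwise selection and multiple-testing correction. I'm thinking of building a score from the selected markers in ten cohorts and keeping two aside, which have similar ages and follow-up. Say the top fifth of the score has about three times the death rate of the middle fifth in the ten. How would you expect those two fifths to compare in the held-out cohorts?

Starting at the blood draw, the markers can change before they reach the spectrometer. Delayed separation turns glucose into lactate, clotting shifts some metabolites, and EDTA interferes with a few measurements. Those differences could weaken a score carried between cohorts. However, a roughly constant proportional shift becomes an offset after logging, and your within-cohort scaling removes it. Sample-to-sample handling noise remains, but your threefold figure already includes that noise from ten cohorts. The held-out pair would need unusually poor handling to lose much more.

At the scaling step, absolute concentrations get left behind, so a cohort with a narrower spread of health could show less separation between its fifths. With similar ages and follow-up, and fifths defined within each cohort, I would expect modest variation in either direction unless recruitment was very different.

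At selection, some chance association gets built into the weights, and that part will not transfer. Stepwise selection among 226 correlated measures can make the marker list unstable, but swapping one lipoprotein measure for a close relative barely changes anyone's score. What matters is the number of deaths. Assuming roughly 35,000 training participants and 10% mortality, you would have about 3,500. The top and middle fifths would each contribute hundreds or more, giving a standard error of roughly 0.05 on a log rate ratio of 1.1. Overfitting could trim that signal, but is very unlikely to account for much of it.

I would expect the top fifth to die at close to three times the rate of the middle fifth in the held-out cohorts too, probably a little lower, at roughly 2.5 to 3. With several hundred deaths there, sampling error could move the estimate by around a quarter either way. Freeze the markers and weights, apply the same preprocessing, and use the same covariate adjustment as for the original threefold comparison.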